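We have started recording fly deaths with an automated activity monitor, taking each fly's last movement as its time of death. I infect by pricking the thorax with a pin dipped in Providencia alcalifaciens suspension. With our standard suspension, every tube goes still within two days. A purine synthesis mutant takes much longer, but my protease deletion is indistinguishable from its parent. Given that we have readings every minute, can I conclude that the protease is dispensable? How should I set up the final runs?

Dilute the dipping suspension until a few flies survive the parent, and repeat the comparison there. Precise timing cannot recover a difference that an overwhelming infection has erased. The purine mutant offers little reassurance, as a severe defect can show through conditions that conceal a slight one.

Make a threefold series and choose the suspension that kills around 90–95%, along with the next stronger one. A pin delivers no fixed volume, so homogenize and plate several flies immediately after pricking with each strain. This checks that doses match and that missed infections are unlikely to explain the survivors. Even ideal delivery averaging three cells leaves about 5% of flies uninfected.

Load over 50 flies per strain and suspension, spreading the strains across monitors, and extend recording to about four days. Use log-rank tests against the parent at each strength, censoring flies still alive, and report the surviving fraction alongside death times. Confirm with new cultures. Support for this mortality target is limited and comes from injection, so check that your pin reaches it reproducibly.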